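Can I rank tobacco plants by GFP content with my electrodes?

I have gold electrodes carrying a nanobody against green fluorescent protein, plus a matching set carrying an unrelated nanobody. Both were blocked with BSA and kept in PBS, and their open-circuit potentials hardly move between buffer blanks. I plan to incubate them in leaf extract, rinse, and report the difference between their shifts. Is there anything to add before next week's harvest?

Best answer: Keep both sets overnight at 4 °C in 10 nM lysozyme in 1× PBS instead of plain PBS.

Despite BSA, a control's potential can climb after it touches nontarget proteins, even ones that wash off. Your blanks contain no protein, so they cannot show this. Subtracting the climb inflates your answer if GFP lowers the potential and masks it if GFP raises it. The soak can suppress the climb while sparing binding.

Next morning, rinse in 1× PBS, leave the electrodes in blank extraction buffer for 15 minutes at room temperature, then rinse and take baselines in 0.001× PBS. Give each extract 15 minutes at physiological ionic strength, and rinse and read the same way.

Evidence for this recipe is narrow, so first try soaked and unsoaked spare controls with wild-type extract and your whole GFP range. The soaked ones should stay within blank scatter. Also confirm that the sensors still detect GFP and ignore unrelated proteins. If unsoaked controls already stay flat, you can skip the lysozyme.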